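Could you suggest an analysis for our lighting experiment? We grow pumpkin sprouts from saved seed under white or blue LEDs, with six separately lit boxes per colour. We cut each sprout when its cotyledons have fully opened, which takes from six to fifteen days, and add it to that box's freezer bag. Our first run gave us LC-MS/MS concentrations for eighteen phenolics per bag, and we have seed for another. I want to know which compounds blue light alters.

Comparing those bags could credit blue light with changing a compound when it only changed how many sprouts finished late. Sprouts that look alike but became ready a week apart can differ more than your treatments do, and can respond differently. Use the second run to separate them.

1. Time about 200 seeds and fix an early and a late picking window. Sow enough for each box's smaller cohort to yield about 0.1 g dry.
2. Pick daily at full cotyledon expansion, always taking the same organs. Count, freeze, freeze-dry and weigh each box's two cohorts separately.
3. For each compound and class, fit light, cohort and their interaction, with box as a random effect. Compare colours within each cohort.
4. Report w, the late share of dry mass. A whole-box concentration is (1 − w)E + wL, where E and L are the early and late concentrations. Substitute the white-light w to see what the changed mixture contributes.

The evidence is thin and concerns salted melon, so check whether your pumpkin cohorts differ. If their composition and responses agree, you can pool in future.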